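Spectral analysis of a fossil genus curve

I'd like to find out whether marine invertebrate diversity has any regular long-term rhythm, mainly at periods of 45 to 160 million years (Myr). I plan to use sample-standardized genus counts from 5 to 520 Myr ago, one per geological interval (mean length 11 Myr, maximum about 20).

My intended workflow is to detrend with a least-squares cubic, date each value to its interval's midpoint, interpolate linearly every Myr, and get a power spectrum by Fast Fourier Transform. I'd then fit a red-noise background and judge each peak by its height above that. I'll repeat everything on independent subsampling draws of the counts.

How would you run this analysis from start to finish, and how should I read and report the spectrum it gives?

The first concern is whether interpolation could manufacture or erase a rhythm. The 515 Myr record contains about 47 observations, however fine the grid. Their spacing resolves periods down to roughly 22 Myr on average and 40 Myr in the coarsest stretches, so the target band is accessible. Linear interpolation at 11 Myr spacing retains roughly two thirds of the power at 45 Myr, four fifths at 60 Myr and nearly all at 160 Myr. Binning adds some smoothing, but this gentle tilt is unlikely to create a narrow peak or hide a strong one.

The second concern is whether that loss cancels against the background. A peak and its neighbouring noise are attenuated almost equally, so it largely does, provided the background is fitted over resolved frequencies. It would not cancel if the fit included the artificial high-frequency tail or used the correlation between adjacent 1 Myr points. Simulated noise should therefore undergo the same binning, detrending and interpolation as the counts.

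The workflow is sound for this band. Assign midpoints, subtract the cubic, interpolate, taper lightly and transform, then fit red noise over roughly 30 to 200 Myr. Set the significance threshold from the largest peak-to-background ratio anywhere between 45 and 160 Myr in each simulated series. A Lomb-Scargle spectrum of the uninterpolated residuals should give much the same peaks. Repeat across subsampling draws, which measure sensitivity to subsampling of the same fossil record. Report each peak's period, amplitude, phase and band-wide significance, with a resolution of roughly 7 Myr near a 60 Myr period and 45 Myr near 150 Myr. A peak clearing the threshold supports a rhythm in recorded diversity, although one near 160 Myr rests on only three cycles.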